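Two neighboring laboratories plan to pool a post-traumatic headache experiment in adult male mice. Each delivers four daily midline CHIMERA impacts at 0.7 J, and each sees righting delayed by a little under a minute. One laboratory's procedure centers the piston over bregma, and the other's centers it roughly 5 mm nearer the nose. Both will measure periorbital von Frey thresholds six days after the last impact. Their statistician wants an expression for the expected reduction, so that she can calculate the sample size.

The usual calculation assigns one effect to all mice with matching energy, impact count and righting delay, which wrongly treats unconsciousness as a measure of trigeminal sensitization. An impact at site s has two separate consequences:

Righting time = sham righting time + L(s) + error.

Threshold = sham threshold − D(s) + error.

L is about equal at these two sites, so righting cannot distinguish them. D, however, is substantial at bregma and close to zero about 5 mm forward.

If a fraction p of injured mice is struck over bregma, the pooled drop is

p × D(bregma) + (1 − p) × D(forward) ≈ p × D(bregma).

Equal pooling thus roughly halves the effect. Since sample size scales with the inverse square of the effect, it demands about four times as many mice, even before allowing for the added spread.

Both laboratories should instead aim at bregma and verify contact with ink. The near-zero forward value rests on little evidence and may not hold on other days. Check it by piloting sham and both sites on each rig, estimating D(bregma) − D(forward) with a confidence interval. Then calculate the sample size from D(bregma).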